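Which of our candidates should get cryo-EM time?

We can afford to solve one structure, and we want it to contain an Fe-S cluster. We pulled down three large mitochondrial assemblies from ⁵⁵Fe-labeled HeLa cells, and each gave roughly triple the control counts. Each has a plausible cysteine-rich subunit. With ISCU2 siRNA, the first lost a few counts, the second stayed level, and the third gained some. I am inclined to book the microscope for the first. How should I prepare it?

Don't choose yet, because all three could carry clusters. ISCU2 loss drives iron into mitochondria, and probable aggregates on the resin can replace or exceed the lost signal. Rank them again after silencing all the suspected ligating subunits of each assembly, with the tag on a different subunit. This should leave iron regulation alone, which you verify as similar lysate ⁵⁵Fe per milligram of protein. Favor a candidate whose counts per milligram of input approach background while bait and partners remain. Labs report mixed experiences with this artifact, so check whether ISCU2 siRNA raises your control counts.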